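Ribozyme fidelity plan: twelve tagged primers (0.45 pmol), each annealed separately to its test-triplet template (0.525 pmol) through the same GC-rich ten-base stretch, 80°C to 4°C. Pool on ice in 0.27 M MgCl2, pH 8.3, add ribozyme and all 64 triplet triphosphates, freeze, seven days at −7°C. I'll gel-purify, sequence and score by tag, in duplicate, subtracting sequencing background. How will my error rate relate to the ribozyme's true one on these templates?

Because all twelve primers share a binding sequence, a tag identifies its template only if the pairs stay together after pooling. A swap would make a correctly copied triplet look like an error.

Swapping needs either unpaired primer or a duplex that comes apart. Each primer is annealed separately with about 17% excess template, so very little should enter the pool unpaired. A GC-rich ten-base RNA duplex in this much magnesium melts at very roughly 60°C or above, and its expected lifetime on ice or at −7°C is far longer than a week. Freezing concentrates the spare templates, but they have no exposed complementary toehold on the primer, and invasion through frayed GC-rich ends is very slow in the cold. Any residual exchange should be small beside ribozyme errors at the percent level. Once the reaction is stopped, strand separation is harmless because tag and product are covalently joined.

With sequencing background subtracted, the measured error rate should closely match the ribozyme's true rate on these templates under these conditions, within sampling error.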